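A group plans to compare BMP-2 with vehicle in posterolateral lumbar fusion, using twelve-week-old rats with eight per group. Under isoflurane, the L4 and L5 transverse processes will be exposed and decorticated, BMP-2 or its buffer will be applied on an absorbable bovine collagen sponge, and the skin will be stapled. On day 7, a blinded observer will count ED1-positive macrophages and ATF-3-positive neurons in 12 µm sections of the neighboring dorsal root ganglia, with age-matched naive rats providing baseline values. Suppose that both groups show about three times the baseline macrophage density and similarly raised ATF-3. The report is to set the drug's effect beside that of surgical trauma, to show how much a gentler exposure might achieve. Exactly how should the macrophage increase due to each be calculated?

Let's call the mean macrophage densities N for naive, V for vehicle and B for BMP-2, using one value per rat. We're tempted to call B − V the drug effect and V − N the surgical trauma, so let's check what differs in each pair.

The first comparison holds up, since both groups get the same operation, sponge and buffer. We have roughly 3N − 3N = 0, although eight rats per group could miss a modest effect.

For the second, we have 3N − N = 2N. But what did those rats receive besides the exposure? Brief isoflurane is unlikely to explain much a week later, and blinding limits counting bias. Decortication and stapling are surgical injuries, though a gentler exposure would retain them. We also left bovine collagen beside the ganglia, and it is probably still being resorbed on day 7. That foreign material could recruit macrophages in both groups, however routine its use as a carrier.

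Does ATF-3 settle it? It tells us neurons are stressed or injured, which fits cut or stretched nerve branches, but inflammation around an implant could raise it too. Nor does agreement between the groups help, because both have the sponge.

So we should report B − V, about zero, as the effect of adding BMP-2, and V − N, about 200% above baseline, as the combined effect of surgery, sponge and buffer, each with its confidence interval. We can be sure this design cannot isolate surgical trauma, while the sponge's contribution remains only a possibility.

To get that number, we need a concurrent group, S, with identical exposure, decortication and closure but no implant. Then S − N estimates surgery and V − S estimates the buffered sponge. Even S − N gives us only a rough ceiling on what a gentler exposure might save.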